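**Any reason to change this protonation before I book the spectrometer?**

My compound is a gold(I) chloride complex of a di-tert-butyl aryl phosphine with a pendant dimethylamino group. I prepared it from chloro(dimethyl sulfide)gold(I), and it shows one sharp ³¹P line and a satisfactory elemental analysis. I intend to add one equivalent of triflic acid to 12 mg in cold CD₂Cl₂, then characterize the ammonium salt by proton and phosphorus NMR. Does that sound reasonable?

**Best answer**

An N–H signal describes the intact complex only if the metal stays on phosphorus after the acid goes in. That is a real concern with phosphine silver chlorides. Silver exchanges ligands easily, and precipitation of AgCl can pull it away, leaving protonated phosphine. For those compounds cold HCl is preferable, apparently because added chloride holds silver in a soluble phosphine-bound dichloride.

Your metal is gold, which holds its phosphine much more firmly, and your preparation introduces no silver. That route to decomposition is absent, so go ahead with triflic acid.

Take proton and phosphorus spectra at your chosen temperature, add the equivalent of acid cold, and repeat them under the same conditions. Protonation should produce a downfield N–H and move the N-methyl resonance downfield too. A ¹H–¹⁵N HSQC cross peak will establish that the proton is on nitrogen. Expect the proton-decoupled ³¹P signal to remain a singlet. Gold gives no resolved coupling to phosphorus in these solution spectra, so a singlet is normal for your intact salt.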